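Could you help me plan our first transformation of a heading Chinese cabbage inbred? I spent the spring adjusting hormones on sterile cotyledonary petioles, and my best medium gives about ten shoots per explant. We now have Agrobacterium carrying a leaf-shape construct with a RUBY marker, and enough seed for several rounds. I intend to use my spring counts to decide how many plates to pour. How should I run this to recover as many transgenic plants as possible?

A forecast from your spring counts would be too optimistic. Infection alone can remove roughly a third to two thirds of the shoots, and it raises the NAA optimum, so your best medium may now be short of auxin. First run a pilot on inoculated explants, holding cytokinin constant and comparing your present NAA level with several higher ones.

The other key decision comes at sowing. Tenoxicam dampens plant immunity, and giving it to the donor seedlings can yield roughly 40% more shoots after infection. Adding it with the bacteria seems natural, but expect no benefit then or during shoot induction. Defences may need lowering in advance, although that explanation is unproven.

1. Germinate sterilised seed on medium with 50 µM tenoxicam, and leave it out of every later medium.
2. Excise the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2.
3. Co-cultivate for three days in darkness at 23 °C.
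4. Move the explants to shoot induction medium with cytokinin, the retuned NAA, silver nitrate and an antibiotic against Agrobacterium. Keep about ten per plate at 25 °C with 14 hours of light.
5. Omit kanamycin and hygromycin, which suppress regeneration further. RUBY lets you pick positives by their red colour.
6. Count shoots at 25–30 days, then root and genotype the red ones. Record each shoot's parent explant, since neighbours may share an event.

The evidence for tenoxicam is thin, and the culture settings are workable rather than proven optima. Check your inbred against a solvent control, ideally with three replicates of 50 explants, and include uninfected explants to see what infection costs. Divide total shoots by explants for regeneration efficiency, and positive shoots by explants for transformation efficiency. The expected gain is in total shoots, so count independent transgenic plants separately.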